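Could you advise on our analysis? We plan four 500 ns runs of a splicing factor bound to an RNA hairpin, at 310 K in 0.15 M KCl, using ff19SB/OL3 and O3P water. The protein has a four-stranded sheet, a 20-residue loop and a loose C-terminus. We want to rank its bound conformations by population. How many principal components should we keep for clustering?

Before choosing a number, consider that you will be interpreting motion after changing the protein's customary solvent. A fold reflects competition between sticking to itself and being wetted. Tilt that competition, and its least secure parts may come undone, producing large movements that dominate any analysis of variance.

Your loop and tail are those parts. Their unraveling could fill the leading components, and you would report stages of damage as alternative bound states.

O3P with ff19SB/OL3 can disorganize a bound protein within hundreds of nanoseconds, probably through such an imbalance. Move production to fixed-charge water, running four replicas each of ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E. Both are needed because OPC can itself disrupt an interface or an intricate RNA fold over microseconds. Follow interface and RNA tertiary contacts throughout, and calculate protein and RNA RMSD separately, since the RNA can look healthy while the protein fails. Then inspect each component's loadings and view the residues that move. Decide how many to keep only after establishing that they describe an intact complex.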